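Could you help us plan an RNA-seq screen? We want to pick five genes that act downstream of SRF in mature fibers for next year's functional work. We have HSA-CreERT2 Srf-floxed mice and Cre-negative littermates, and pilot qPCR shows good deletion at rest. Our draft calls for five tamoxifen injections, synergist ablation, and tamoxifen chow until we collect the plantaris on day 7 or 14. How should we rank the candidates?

The chow after surgery could decide your ranking. Ablation activates satellite cells, whose progeny turn on the HSA promoter as they differentiate. With tamoxifen present, they may lose Srf too, probably before fusing. Impaired fusion can itself reduce growth and increase fibrosis, so your top hits could reflect a progenitor defect. The driver is dependably fiber-specific only while satellite cells rest.

1. Drop the chow, which is the change that matters most. Inject daily on days −18 to −14, operate on day 0, and give nothing further. The two-week gap is a precaution, so extend it if SRF protein lingers.
2. Treat both genotypes identically, include shams, and verify deletion in unoperated muscle. Srf reads after overload may come from progenitors, added nuclei or infiltrating cells even when Cre worked well.
3. Reserve animals for sorting myogenic cells, including differentiating ones, on days 3–7. Support for progenitor deletion is indirect and varies between labs, so assay the recombined allele yourself. Tamoxifen-dependent recombination calls for a longer gap.
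4. Keep tissue for in situ hybridization against the deleted region to see how much Srf returns inside fibers. Estimate the intact share of myonuclei as 1 − e × N0/N1, where e is starting recombination efficiency and N0 and N1 are nuclei per fiber in sham and overloaded muscle.
5. Measure growth as fiber cross-sectional area, and stain for embryonic myosin on day 7 to identify new fibers.
6. Rank genes by the genotype-by-overload interaction, then confirm that your favorites change within existing fibers. If Srf returns substantially, an unchanged gene cannot be ruled out as a target.

Should restored expression threaten to hide targets, run a separate group on continuous tamoxifen. Label its hits as arising from deletion in fibers plus differentiating progenitors, and use a Pax7-CreERT2 comparison to help assign them before committing a year's work.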